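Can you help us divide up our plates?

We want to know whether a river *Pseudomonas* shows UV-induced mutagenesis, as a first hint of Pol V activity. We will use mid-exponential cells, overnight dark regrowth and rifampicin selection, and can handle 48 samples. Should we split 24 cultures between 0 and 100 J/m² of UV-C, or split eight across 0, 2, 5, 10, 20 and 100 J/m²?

One design stakes everything on the strongest treatment. Where a response turns back on itself at high intensity, repetition only measures the wrong point more precisely. Blood centrifugation has such a turn: moderate spins reduce platelet contamination of a plasma lipid reading, but harder, longer ones raise the reading slightly again, perhaps because packed red cells leak.

With UV the reversal can be large, probably because would-be mutants die. Your 24 cultures could agree on a negative for a highly mutable strain.

Take the dose series. A pseudomonad with no detectable induction at 100 J/m² can be strongly induced at 5 J/m², and even several Pol V operons don't ensure tolerance. A negative at 100 alone would therefore say little about Pol V. Hold density and depth constant, and measure survival immediately. At each dose, divide the median mutant frequency by the unirradiated median, and accept a negative only if the series includes low doses with good survival.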